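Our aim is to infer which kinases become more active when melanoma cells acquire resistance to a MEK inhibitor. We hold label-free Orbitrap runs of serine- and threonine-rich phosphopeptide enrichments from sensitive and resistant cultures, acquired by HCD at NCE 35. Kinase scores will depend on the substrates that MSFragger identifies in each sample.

These spectra arise from precursors that are weighed with their phosphates attached and then shed most of them on collision. We will therefore disable variable phosphorylation and search only labile S/T/Y offsets (0, 79.96633, 159.93266 and 239.89899), covering up to three phosphates, with delta mass localization and a −18.01056 fragment remainder. Hybrid searching, which retains variable phosphate, is competitive at NCE 25 but adds poorly supported candidates here. We anticipate roughly 15% more matches without them, whereas TMT would gain only slightly. Because extra matches may repeat known peptides, kinase scoring will use distinct sites confidently localized by PTMProphet in lability mode.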